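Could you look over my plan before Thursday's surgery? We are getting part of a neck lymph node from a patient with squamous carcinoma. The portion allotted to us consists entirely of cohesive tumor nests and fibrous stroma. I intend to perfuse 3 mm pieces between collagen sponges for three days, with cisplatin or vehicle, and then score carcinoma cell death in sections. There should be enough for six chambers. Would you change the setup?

Keep your collagen sponges. The mount needs changing when the specimen is lymphoid tissue, whose loosely held lymphocytes escape into the flowing medium and survive poorly. That is when I would embed in 0.5% agarose. Your portion, however, is cohesive carcinoma and stroma. The cells you will score are attached to one another and to matrix, so that reason does not apply, and agarose has no established advantage here.

Fix a few pieces on arrival to record baseline death. Trim away visible necrosis, then distribute the remaining cubes so that each chamber samples several regions of the specimen. Sandwich them as usual, assign three chambers to cisplatin and three to vehicle, and use your normal flow settings throughout.

On day three, stain sections for cytokeratin and cleaved caspase-3. With the slides coded, score the fraction of cytokeratin-positive cells that are apoptotic. Compare drug with vehicle for the treatment effect, and vehicle with fresh tissue for damage caused by culture. All six chambers represent one patient, so report them as technical replicates.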